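A zebrafish larva soaked in the steroid dexamethasone can have tidy muscle fibres even while its wasting genes are active. It probably swims too little to tear them. Warm it briefly so that it swims harder, and weakened fibres come away from their attachments.

Sensory nerves from the mouse colon offer a similar surprise. Drugs that block the signalling peptide substance P seem inert when the gut is inflated briefly, probably because little peptide is released. During longer, stronger inflation, they reduce firing. In both cases, an undemanding test conceals something that counts when the tissue is worked.

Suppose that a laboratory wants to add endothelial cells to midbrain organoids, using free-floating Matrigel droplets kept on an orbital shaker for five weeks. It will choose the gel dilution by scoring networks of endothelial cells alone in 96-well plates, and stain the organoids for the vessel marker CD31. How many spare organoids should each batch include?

The still well resembles the idle larva and the briefly stretched gut, since nothing in it calls on the gel's strength. It may well select droplets too soft to last, inflating the number of spares.

Here, though, adding strain is only half the repair, because the organoid is missing too. With cerebral organoids in Geltrex, the droplet is a temporary carrier that delivers cells to the tissue as it degrades. Thus 80% gel, poor on a plate, yields networks, whereas 60% already breaks easily.

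Those thresholds may shift with another matrix and tissue. Start at 80% and compare neighbouring concentrations on shaken midbrain organoids, keeping 2,000 cells per µL. Count intact droplets, measure CD31 coverage, and calculate spares from the losses at the concentration that satisfies both.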